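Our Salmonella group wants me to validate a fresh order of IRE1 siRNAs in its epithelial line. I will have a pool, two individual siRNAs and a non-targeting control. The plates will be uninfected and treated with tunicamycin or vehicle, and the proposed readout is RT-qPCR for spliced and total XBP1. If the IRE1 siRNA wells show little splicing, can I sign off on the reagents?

XBP1 splicing depends on IRE1 cutting the transcript, so removing IRE1 should blunt the response to a stimulus that normally drives splicing. Tunicamycin is such a stimulus.

When would I distrust a low reading? In Salmonella-infected epithelial cells, splicing can stay flat while IRE1 is phosphorylated and signalling to JNK. Experience differs between labs, so anyone doing those infections should check for it by measuring phosphorylation from 1 hour. My plates get no bacteria, though. I am asking whether the siRNAs remove a strong, drug-induced response that I can see in the control wells. The ordinary splicing assay answers that, and a phosphorylation time course would not help me decide.

I'll start by transfecting the pool at 5 nM and each individual siRNA at 50 nM, with non-targeting controls at matching concentrations. After 48 hours, I'll give half the wells tunicamycin at 2 µg/ml and the rest vehicle. Six hours later, I'll check that the monolayers look comparably healthy and extract RNA.

I'll then measure spliced and total XBP1 and calculate their ratio for every well. Running the experiment on three separate occasions will show me whether the effect is reproducible.

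The non-targeting wells get read first. They must show a clear increase with tunicamycin, because otherwise low splicing elsewhere tells me nothing about the siRNAs. If they fail, I'll troubleshoot the drug and the assay and repeat the run.

Once that control passes, I'll compare each IRE1 reagent with its matched control under tunicamycin. Any reagent that leaves the response intact needs its transfection checked or needs replacing. For those that consistently hold splicing near the vehicle level, I'll conclude that the knockdown works and sign them off.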